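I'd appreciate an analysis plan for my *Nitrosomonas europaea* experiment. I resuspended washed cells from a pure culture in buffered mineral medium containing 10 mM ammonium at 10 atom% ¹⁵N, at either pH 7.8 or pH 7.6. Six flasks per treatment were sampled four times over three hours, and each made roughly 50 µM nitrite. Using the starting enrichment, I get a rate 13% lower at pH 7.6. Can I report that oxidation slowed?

Labeled product accumulates at the oxidation rate multiplied by the ¹⁵N fraction of the ammonium at that moment. The starting fraction is therefore the right divisor whenever it holds steady. It fails in natural communities where regeneration adds appreciable unlabeled ammonium to a small pool, because unequal dilution can then resemble inhibition.

You have washed, pure cells in 10 mM ammonium. Lowering the enrichment by even one part in a hundred would take about 100 µM of new ammonium, twice what they oxidized, and your flasks have no plausible source of that much. Your calculation is appropriate.

For each flask, regress excess ¹⁵N-nitrite concentration against time and divide the slope by the starting excess fraction, about 0.096 after subtracting natural abundance. Normalize to cell density if the inocula differed. Then compare the two groups of six rates, treating flasks as the replicates, and give their ratio with a confidence interval. If that interval excludes one, report slower oxidation at pH 7.6 under these conditions. No additional tracer incubations are needed.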